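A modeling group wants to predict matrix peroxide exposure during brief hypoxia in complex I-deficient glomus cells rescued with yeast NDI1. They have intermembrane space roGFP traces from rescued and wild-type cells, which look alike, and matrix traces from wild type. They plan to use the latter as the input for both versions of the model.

NDI1 faces the matrix, so it adds a source there. Let D be the hypoxic drop in dehydrogenase ROS production and L the extra leak attributed to stalled NDI1. Matrix production changes by roughly L − D. Wild type has L = 0, giving a fall. With NDI1, L apparently exceeds D, giving a rise. Outward peroxide diffusion could still make the intermembrane traces match, so those cannot determine L.

The borrowed input therefore probably has the wrong sign. Record matrix roGFP in rescued cells, and constrain the model with their hypoxic change in background-subtracted F400/F484.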